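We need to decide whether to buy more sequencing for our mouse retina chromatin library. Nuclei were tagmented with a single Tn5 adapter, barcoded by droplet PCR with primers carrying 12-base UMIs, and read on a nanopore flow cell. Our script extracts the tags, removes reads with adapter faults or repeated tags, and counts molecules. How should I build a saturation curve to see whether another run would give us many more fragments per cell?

Start again from the unfiltered reads, because removing repeated tags could cost you about half your usable data and distort the curve. With one adapter, most reads barcoded at both ends carry the same UMI twice. These are normal products, probably formed when a strand folds back and copies its own tag.

Extract both tags, reverse-complement one, and reconcile the cell barcodes, setting aside irreconcilable pairs. Plot the edit distance between each read's UMIs, then repeat with UMIs shuffled within cells. Choose a cutoff above the near-zero peak that few shuffled pairs pass. Let UMIs within that cutoff correct each other, and retain the unmatched and single-barcode reads too. Confirm that matched reads have diverse UMIs and inserts that align once.

Now subsample all retained reads at 10%, 20% and so on up to 100%. At each depth, deduplicate by cell barcode and insertion coordinates, since repeated priming may put several UMIs on one fragment. Plot median unique fragments for a fixed set of cells. Another run is worthwhile if that curve is still climbing steeply.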